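Biological name tags are often shared by cells that nobody examined when the tags were chosen.

Immunologists sorting dendritic cells from certain mouse marrow cultures also collect precursors with the same surface markers. These are poor at activating T cells, so the real dendritic cells seem weaker than they are.

Embryologists identify ovarian granulosa cells by the presence of one protein and the absence of another. In sex-reversing mouse gonads, a second population passes that test, and ovarian development looks further advanced than it is.

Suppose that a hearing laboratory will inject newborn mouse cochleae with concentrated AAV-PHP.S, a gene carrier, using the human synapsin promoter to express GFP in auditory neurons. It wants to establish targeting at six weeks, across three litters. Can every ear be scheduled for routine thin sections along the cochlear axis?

The promoter is this laboratory's name tag, and the sound-sensing inner hair cells may share it. Such sections catch very few, so every litter could give the same false reassurance.

In gerbil pups, this supposedly neuronal combination can label most inner hair cells. For mice that is grounds for suspicion, and the schedule should include a test. Reserve injected ears from each litter for roughly 220 µm slices perpendicular to the axis, showing hair cell rows with their neurons. Allow about two weeks for decalcifying, staining and clearing. Identify both cell types by counterstains and position, then count how many of each contain GFP.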